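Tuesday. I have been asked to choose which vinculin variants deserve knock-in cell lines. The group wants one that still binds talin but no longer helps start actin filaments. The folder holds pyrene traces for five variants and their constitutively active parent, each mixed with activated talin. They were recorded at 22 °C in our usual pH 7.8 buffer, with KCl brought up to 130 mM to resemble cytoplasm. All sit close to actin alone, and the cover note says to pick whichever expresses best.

Picking now could commit us to a cell line whose variant nucleates perfectly well. Even the parent looks dead. Salt screens binding, and these runs lacked the warmth and lower pH that favor assembly. I need all three set together, so I will rerun at 37 °C and 100 mM KCl, with pH adjusted to 7.0 while warm. Activity at higher salt is unestablished. I will also check each preparation at 25 mM KCl, pH 7.8 and 20 °C. Once the parent works, I can rank variants by maximum slope divided by that of matched actin alone.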